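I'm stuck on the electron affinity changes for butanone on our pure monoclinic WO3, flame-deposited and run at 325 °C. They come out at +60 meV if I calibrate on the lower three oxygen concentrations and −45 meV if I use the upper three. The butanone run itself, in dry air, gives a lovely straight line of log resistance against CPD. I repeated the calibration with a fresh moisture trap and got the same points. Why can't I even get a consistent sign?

The sign flips because your oxygen calibration is curved, and its two slopes fall on either side of the butanone slope. The method assumes that oxygen changes only band bending. On flame-made, undoped γ-WO3 at this temperature, that can fail even in dry gas, so neither number is reliable.

Oxygen may be adsorbing as molecules, shifting the surface dipole without a matching resistance change, though that is unproven. The alternatives are a changing vacancy concentration, a change of conduction regime as depletion weakens, or a probe tip that responds to oxygen.

Use the butanone run, where oxygen is constant, as your guide to transduction. Convert CPD to work function change and fit ln(R/R_air) = Δφ/(mkT), with kT about 52 meV. An m near one is consistent with depletion control. It doesn't prove constant affinity, since an affinity change proportional to band bending also gives a line.

To trace the cause, hold one low oxygen step for several hours, then return to air. Continued creep or hysteresis favors vacancies. Run the same steps on a gold reference to check the probe. You can also add closely spaced oxygen levels near air, and try both runs about 50 °C cooler to slow lattice exchange.

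Trust a calibration only if resistance and work function both rise reversibly with oxygen, and its slope survives dropping points and covers the resistance range of the butanone run. Otherwise, report the oxygen points unfitted alongside the butanone slope, and state that the sign of the affinity change is undetermined. Near-ambient-pressure photoemission could provide the band bending independently.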